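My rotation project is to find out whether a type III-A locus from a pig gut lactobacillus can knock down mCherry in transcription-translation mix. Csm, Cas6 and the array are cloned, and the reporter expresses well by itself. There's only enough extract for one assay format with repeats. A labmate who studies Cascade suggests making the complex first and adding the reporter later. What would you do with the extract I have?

Spend it on reactions that receive the Csm plasmid, the reporter and any helper plasmid at the same time. Your labmate's staggered schedule deepens Cascade repression, yet with Csm it can hide repression entirely, leaving you with a false negative and no extract.

Your next priority is target position. Aim several guides at the first part of the mCherry RNA, since a site far downstream may not respond even when the complex works. Skip sites whose flanks pair with the crRNA's repeat-derived tag, and reserve mix for a nontargeting guide, a template-strand guide and a blank without DNA.

Use 1 nM effector plasmid and 0.5 nM reporter, and follow fluorescence from the outset for 16 hours at 29°C. Evaluate (targeting − blank)/(nontargeting − blank) at the endpoint, using Welch's t-test across three independent experiments. The template-strand ratio should remain around one.

These are starting choices with modest support, so a negative result calls for more early guides. When more extract arrives, you can check both timings with a guide that works, giving each its own nontargeting reference.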